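A reproductive biologist would naturally give the implantation signal LIF to a mouse on the day it normally appears. But in mutants with deficient uterine glands and a weak progesterone response, the uterus becomes receptive late. The punctual dose fails, although one given a day later can work.

Pharmacologists face something similar with inhibitors of the enzyme MTAP. Cancer cells that seem resistant on day six, when a sensitive line already responds, can prove highly sensitive by day twelve, possibly because they compensate at first by making more enzyme.

In each case, somebody else's timetable turns "not yet" into "never".

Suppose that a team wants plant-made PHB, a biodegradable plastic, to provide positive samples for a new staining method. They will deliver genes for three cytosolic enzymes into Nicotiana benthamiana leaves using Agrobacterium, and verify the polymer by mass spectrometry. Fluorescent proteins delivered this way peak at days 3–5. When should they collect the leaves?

The tempting date describes a quick response, and a slower one judged on that date will be underestimated. Fluorescent protein corresponds to the normal mouse or the promptly responding cells, and polymer to the laggards. The team could discard good constructs and end up with nothing to stain.

Cytosolic PHB can indeed be undetectable at peak expression, probably because it gathers slowly. Here, though, the introduced genes fall quiet within about a week, and the working recipe includes a second delivery. Despite the polymer's reputation for harming plants, the team should re-infiltrate the same patches on day 5 and collect on day 13. That schedule is not a proven optimum, so they should confirm quantifiable PHB against pathway-free leaves before staining.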